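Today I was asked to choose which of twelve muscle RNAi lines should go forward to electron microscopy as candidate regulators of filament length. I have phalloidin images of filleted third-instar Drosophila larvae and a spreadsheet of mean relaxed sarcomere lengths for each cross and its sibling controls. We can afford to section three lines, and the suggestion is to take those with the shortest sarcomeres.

That ranking could send us three lines that simply grow poorly. Even among third instars, smaller larvae tend to have shorter sarcomeres. At worst, a 10% size deficit takes about 0.85 µm off a normal 8.5 µm, rivalling a real effect.

I'll reopen the images and measure VL3 only, adding its length between attachments. Labs disagree about the size relationship, so I need to plot sarcomere length against fibre length within each line. Before ranking, I'll fix one shared window, 400–500 µm if our lines overlap there. Then I'll average eligible fibres per larva, record exclusions, confirm that fibre lengths balance, and fit `sarcomere_length ~ genotype + fibre_length + batch`, checking for unequal slopes. Lines with little overlap need fresh dissections. Any that look hypercontracted get both matched and unmatched estimates, plus body weights.

Those siblings also need checking. If they carry TM6B with Tubby, their sarcomeres are already shortened and I need new controls.

I'll shortlist on the matched differences, then assay crawling before booking the microscope, since reduced contraction can itself lengthen sarcomeres.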